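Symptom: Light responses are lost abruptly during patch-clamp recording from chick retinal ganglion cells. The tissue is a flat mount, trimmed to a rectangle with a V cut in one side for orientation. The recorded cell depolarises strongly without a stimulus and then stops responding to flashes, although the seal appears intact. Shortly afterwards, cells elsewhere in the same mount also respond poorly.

The usual remedy is a fresh pipette and another cell, but this fails when the whole mount is affected. Suspect spreading depression, a depolarising wave that corners tend to provoke in chick retina, even in high magnesium.

Prepare a new mount with a smoothly curved edge, about 2–3 mm wide, using only retina that has never folded. Make it smaller if that avoids a crease, and replace the V with a drawing. The benefit is known only from practice, so verify that responses persist and that no milky front advances from the rim.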